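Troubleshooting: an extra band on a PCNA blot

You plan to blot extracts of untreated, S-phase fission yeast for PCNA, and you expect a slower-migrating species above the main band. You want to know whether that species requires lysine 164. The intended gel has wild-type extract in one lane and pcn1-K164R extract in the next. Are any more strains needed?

Extra strains are needed when a K164R defect, such as sluggish replication or reduced Polε on DNA, is to be blamed on lost ubiquitylation. Undamaged fission yeast lacking the ligase Rad18 shows neither defect. Experience varies from lab to lab, so claims of that sort call for a check against rad18Δ and the double mutant.

Here the question is whether a band requires lysine 164. The mutation removes that lysine regardless of what else it does to the cell, which makes it exactly the right control.

Collect both strains in S phase and prepare denaturing extracts, for example with trichloroacetic acid, to preserve the modification. Load comparable amounts of unmodified PCNA, transfer both lanes to one membrane, and expose long enough to see the upper band clearly in wild type.

A band that persists in the mutant does not require the site. If the band disappears while the main PCNA signal remains comparable, describe it as dependent on lysine 164. Run the two lanes as planned.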